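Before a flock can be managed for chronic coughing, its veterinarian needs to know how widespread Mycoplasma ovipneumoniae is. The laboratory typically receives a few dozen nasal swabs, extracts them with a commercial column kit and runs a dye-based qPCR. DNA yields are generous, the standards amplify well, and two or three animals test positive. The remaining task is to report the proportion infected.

That proportion may be far too low. Nasal swabs gather mucus, debris and host cells, and columns do not reliably remove the resulting inhibition. Clean standards cannot reveal it.

Retest all extracts, especially the negatives, neat and diluted with nine volumes of water. Score an animal positive if either well amplifies with the correct melt peak. Although nine tenths of the target is discarded, positives may multiply severalfold, because dilution wins whenever it removes more than 3.3 cycles of delay.

Where both wells amplify, calculate ΔCq = diluted Cq − neat Cq. About 3.3 is normal, and a clearly smaller or negative value indicates inhibition. The worst samples give no neat Cq, so choose the working dilution by comparing the number positive only when diluted with the number positive only when neat. Evidence across kits is limited. If nothing is rescued and ΔCq stays near 3.3, keep using neat DNA.

Report the result as detectable shedding, since most carriers may still be missed. Estimating carriage calls for nasopharyngeal swabs, which are cleaner and richer in target.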